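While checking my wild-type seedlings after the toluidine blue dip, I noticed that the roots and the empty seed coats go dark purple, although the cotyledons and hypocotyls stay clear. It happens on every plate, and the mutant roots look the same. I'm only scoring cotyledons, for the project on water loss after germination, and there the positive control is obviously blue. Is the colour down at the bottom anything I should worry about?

No, that's normal. Most of the young root has no cuticle to keep the dye out, so toluidine blue goes straight into its cell walls. The seed coats carry pectin-rich mucilage, which binds the dye strongly and turns it purple. Clear wild-type cotyledons alongside an obviously blue positive control show that your assay is working.

The dark roots are even a handy check that each batch met the stain, so carry on scoring as you are. Just watch for seed coats stuck to a cotyledon, since they can look like a stained patch or shield the tissue beneath. Rinse until the water runs clear and score promptly, before dye leaching from the roots and coats can tint anything else. If you move seedlings, lift them by the root, because forceps marks on the shoot stain too.

The colour would only matter if you later measured uptake by extracting the dye. In that case, cut off the roots and remove the coats after rinsing, or they will swamp the cotyledon signal. For the water loss measurements themselves, use unstained siblings and remove or seal the roots, which lose water quickly whatever the genotype.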